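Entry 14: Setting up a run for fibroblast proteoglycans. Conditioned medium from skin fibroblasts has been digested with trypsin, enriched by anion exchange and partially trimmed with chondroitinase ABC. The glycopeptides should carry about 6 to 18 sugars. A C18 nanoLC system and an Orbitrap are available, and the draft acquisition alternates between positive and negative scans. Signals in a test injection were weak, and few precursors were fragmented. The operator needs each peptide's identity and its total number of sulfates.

Remove the negative scans. They seem necessary because sulfate is fragile, but extensive loss occurs during collisional fragmentation (HCD), whereas loss in gentle nanospray appears limited. Switching polarity spends time that weak precursors need, and negative mode sequences peptides poorly.

Spray near 1.8 kV in positive mode with 0.2% formic acid. Record MS1 at 120,000 resolution and HCD at 30% and 40% energy. Identify the peptide from at least three b/y ions, the bare peptide or linker ladder, and m/z 362.11.

Count sulfates from the neutral monoisotopic precursor mass M, even if the fragments show none. After subtracting other modifications and adducts, calculate s = (M − peptide − 993.2809 − 379.1115k)/79.9568, where k counts disaccharides beyond the unsaturated hexasaccharide. Accept an integer composition matching within 10 ppm. A fragment 212.0086 Da above the peptide indicates that one apparent sulfate is phosphate.

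Support comes from one instrument setup, so overlay precursor traces 79.9568 Da apart. Lighter species that exactly track heavier ones may be source fragments. If these are substantial, soften the source and report existing counts as minimums.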